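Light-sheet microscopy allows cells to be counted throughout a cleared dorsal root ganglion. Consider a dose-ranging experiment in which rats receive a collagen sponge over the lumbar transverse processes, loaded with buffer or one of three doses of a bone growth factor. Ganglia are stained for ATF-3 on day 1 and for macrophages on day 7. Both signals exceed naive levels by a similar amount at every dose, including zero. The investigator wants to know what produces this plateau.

A flat dose response with raised ATF-3 suggests surgical injury, but even the zero dose includes an implant. Macrophages clear collagen, and a buffer-soaked sponge can draw them into ganglia and nerves it probably never touches. The operation alone can induce just as much ATF-3 while attracting fewer macrophages, so this marker cannot identify their cause.

Add animals that undergo the identical exposure with nothing implanted. Image both ganglion and nerve around days 1, 3 and 7, and calculate these differences separately for ATF-3 and macrophage density:

- The surgical effect is surgery alone minus naive.
- The implant effect is zero-dose sponge minus surgery alone.
- The drug effect is each dose minus zero-dose sponge.

An implant effect on macrophages without one on ATF-3 means that injury is an incomplete explanation. That effect includes the buffer, and it need not be harmful, so compare it with pain timing and inflammatory gene expression. Evidence across collagen products is thin, and the second subtraction provides the estimate for yours.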